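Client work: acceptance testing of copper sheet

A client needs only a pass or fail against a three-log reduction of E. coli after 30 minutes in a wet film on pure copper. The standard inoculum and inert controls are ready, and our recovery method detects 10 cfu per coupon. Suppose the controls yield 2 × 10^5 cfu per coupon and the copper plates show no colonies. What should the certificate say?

1. Establish whether survivors must be counted. Empty plates are a problem when a job requires an actual log reduction. A denser inoculum, cultured identically, is then workable, because the 30-minute log reduction of wet E. coli films on copper shows no discernible decrease over about 10^5 to 10^9 cfu/mL. Such jobs need a side-by-side check of both densities, as findings differ among labs. This client only needs a threshold decision.

2. Confirm that the controls were incubated as long as the copper and that the usual recovery checks are satisfactory. The calculation depends on valid counts.

3. Substitute the detection limit for the copper count, since zero cannot go into the ratio. The lower bound is log10(2 × 10^5 / 10), or about 4.3 logs.

4. Compare that bound with the requirement. It already exceeds three logs, so adding cells would introduce a modification that the decision does not need.

5. Keep the standard inoculum and certify a pass, with a reduction of at least 4.3 logs.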